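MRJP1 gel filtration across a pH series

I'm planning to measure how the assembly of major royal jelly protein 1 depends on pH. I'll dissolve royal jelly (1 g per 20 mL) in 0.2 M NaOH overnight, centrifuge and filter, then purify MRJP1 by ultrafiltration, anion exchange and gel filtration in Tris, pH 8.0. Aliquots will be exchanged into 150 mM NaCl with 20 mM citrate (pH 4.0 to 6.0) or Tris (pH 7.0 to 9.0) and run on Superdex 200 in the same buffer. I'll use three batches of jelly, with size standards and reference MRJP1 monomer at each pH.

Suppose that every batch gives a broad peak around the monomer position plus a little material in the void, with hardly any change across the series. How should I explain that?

A flat series could mean that MRJP1 assembly ignores pH, or that the protein lost its ability to assemble before the series began. Every batch shares the same extraction, and the standards and reference monomer only show that the column works. None of them shows that the purified protein is native.

The step they cannot check is the overnight exposure to 0.2 M NaOH. To be harmless, the alkali would have to be almost entirely neutralised by the jelly. Twenty millilitres supplies 4 mmol of hydroxide, whereas a gram of jelly would consume roughly 1 mmol, perhaps somewhat more as its sugars degrade. The mixture should therefore stay near pH 13. Hours at that pH will unfold MRJP1, destroy or scramble disulfides, and cause deamidation and some chain cleavage. It will also release the apisimin and sterol that hold the native oligomer together, allowing purification to remove them. Returning to pH 8 cannot reverse these changes. Damaged, heterogeneous chains explain the broad peak, and aggregates explain the void material.

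Dissociation through dilution on the column is a much weaker explanation. The native oligomer ordinarily survives gel filtration near neutral pH, so dilution should not eliminate it throughout the series.

The result should therefore be explained as alkali-damaged MRJP1, and it says nothing reliable about native pH dependence. The extraction should be replaced with cold water or mild buffer at pH 7 to 8, with the oligomer peak and its apisimin confirmed before buffer exchange. That material should give an oligomer of roughly 300 kDa apparent mass at neutral to mildly alkaline pH, with larger assemblies or fibrils towards pH 4 to 5 that may run in the void or be lost on filtration. Treating a portion with NaOH and comparing profiles would confirm the cause.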